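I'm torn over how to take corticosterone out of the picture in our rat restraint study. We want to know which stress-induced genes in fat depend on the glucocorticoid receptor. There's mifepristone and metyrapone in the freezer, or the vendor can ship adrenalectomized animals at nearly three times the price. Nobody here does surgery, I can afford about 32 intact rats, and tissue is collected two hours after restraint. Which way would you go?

I'd use mifepristone in intact rats, because your question is about the receptor. Metyrapone and adrenalectomy also reduce mineralocorticoid receptor signaling, and adrenalectomy removes adrenal epinephrine while leaving you only about 11 animals.

Run four groups of eight, crossing vehicle or mifepristone with home cage or restraint. A reasonable starting dose is 25 mg/kg subcutaneously in oil or propylene glycol, 60 to 90 minutes before restraint. Work early in the light phase, when corticosterone is low, and habituate the rats to handling for several days. Take tail blood at the end of restraint and collect the same fat depot from every rat.

Before sequencing, check that the drug blunts Fkbp5, Per1 and Tsc22d3 induction. Corticosterone will stay high or rise because feedback is blocked, so it can't confirm blockade in fat. Your candidates are genes with a stress-by-drug interaction. Mifepristone also blocks progesterone receptors, so use males if you can and confirm key hits in fat explants with dexamethasone.

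Metyrapone is the better choice for asking whether the corticosterone surge is required, and a useful fallback, though it provokes a stress response itself. Save adrenalectomy with corticosterone replacement for a small follow-up.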